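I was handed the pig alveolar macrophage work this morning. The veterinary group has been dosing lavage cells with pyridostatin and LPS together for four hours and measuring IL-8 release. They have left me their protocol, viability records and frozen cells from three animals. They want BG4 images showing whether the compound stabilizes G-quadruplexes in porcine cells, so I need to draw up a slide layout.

I shouldn't copy their dosing scheme. LPS, given simultaneously or beforehand, can abolish pyridostatin's BG4 increase, so co-treated cells may stain like controls while their cytokines are suppressed. My main slides will therefore carry compound alone and vehicle alone, at their dose for four hours. For each pig, I'll divide mean nuclear intensity with compound by that with vehicle. Ratios consistently above one would support stabilization in resting cells. This concern comes from one mouse line, so I'll also pilot both treatments with LPS to learn whether it applies to pigs.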